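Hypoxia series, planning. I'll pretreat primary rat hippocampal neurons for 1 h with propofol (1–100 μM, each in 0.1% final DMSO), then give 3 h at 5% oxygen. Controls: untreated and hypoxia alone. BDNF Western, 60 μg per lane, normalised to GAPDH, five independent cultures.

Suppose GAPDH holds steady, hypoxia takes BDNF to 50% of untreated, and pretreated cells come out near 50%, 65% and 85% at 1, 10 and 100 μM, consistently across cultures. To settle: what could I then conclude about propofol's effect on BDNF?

I could conclude that propofol pretreatment lessens the fall in BDNF protein in these hypoxic neurons, in a concentration-dependent way. There would be no apparent effect at 1 μM, while about 30% of the loss is offset at 10 μM and 70% at 100 μM.

Steady GAPDH means the ratios reflect BDNF, and agreement across five independent cultures makes a quirk of one preparation unlikely. I have no vehicle-only group, so could DMSO be responsible? It is at 0.1% in all three propofol groups, so it cannot explain the climb from 50% to 85%. The 1 μM group also carries the full solvent dose and matches hypoxia alone. For DMSO to have a sizeable effect, 1 μM propofol would have to cancel it almost exactly, and even then the rise with concentration would belong to propofol.

I'll run the series as planned, compare each concentration with hypoxia alone using culture as the matched unit, and report this pattern as partial preservation of BDNF levels at 10 and 100 μM.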